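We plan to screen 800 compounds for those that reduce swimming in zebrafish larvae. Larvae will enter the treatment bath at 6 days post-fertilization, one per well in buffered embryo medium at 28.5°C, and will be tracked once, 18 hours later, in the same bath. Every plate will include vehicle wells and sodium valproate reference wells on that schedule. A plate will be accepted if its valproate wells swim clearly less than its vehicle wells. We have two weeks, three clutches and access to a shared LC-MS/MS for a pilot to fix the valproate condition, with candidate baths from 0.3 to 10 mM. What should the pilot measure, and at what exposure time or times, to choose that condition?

Valproate has one job in this screen, which is to show that a plate can reveal reduced swimming after 18 hours in the bath. The pilot therefore needs a concentration that does this reliably in larvae dosed at six days and tracked the next day.

Reference concentrations borrowed from brief exposures could mislead, because a bath tolerated for an hour might kill overnight. Dead larvae would pass the acceptance rule while saying little about sensitivity to reduced swimming in living ones. Piloting on the actual schedule addresses that, provided I distinguish quiet larvae from dying ones.

The LC-MS/MS could measure uptake, which would matter if I were comparing potency with mammals or explaining an inactive compound. But plate acceptance depends on behaviour at a known bath concentration. Whether internal valproate has plateaued by 18 hours would not alter my choice, since every plate gets the same exposure. Earlier tracking would likewise describe times that the screen never uses.

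A large pH shift is unlikely with the sodium salt in buffered medium. Time of day, evaporation and declining yolk reserves can affect activity, but vehicle wells on the same plate share them. Clutch differences matter more for a reference that must work repeatedly, and three clutches let me see whether the effect holds.

I will measure swimming once, at 18 hours, using the screen's exact tracking protocol, with vehicle and 0.3, 1, 2, 3, 5 and 10 mM valproate interspersed across plates and about twelve larvae per condition from each clutch. I will not use the LC-MS/MS. My one added check is to score heartbeat, posture and touch response immediately after tracking. I will choose the lowest concentration that leaves larvae healthy and clearly separates from vehicle in every clutch, using the number of reference wells a screening plate will carry. I am confident in this design, although the winning concentration remains unknown.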